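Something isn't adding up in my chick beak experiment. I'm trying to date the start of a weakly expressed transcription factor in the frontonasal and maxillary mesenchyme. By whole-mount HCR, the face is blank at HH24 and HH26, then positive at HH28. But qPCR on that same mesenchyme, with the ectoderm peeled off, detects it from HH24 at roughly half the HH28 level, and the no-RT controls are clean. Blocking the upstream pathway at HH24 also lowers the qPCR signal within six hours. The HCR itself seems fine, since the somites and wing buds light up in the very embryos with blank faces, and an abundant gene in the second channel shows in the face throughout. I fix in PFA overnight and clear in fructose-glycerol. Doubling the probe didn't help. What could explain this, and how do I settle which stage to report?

Most likely the gene is on by HH24, but below your whole-mount detection limit in the face, so check fresh-frozen sections. Fixed whole mounts can miss weak early expression in facial mesenchyme, and neither brighter somites nor an abundant gene tests sensitivity there. A twofold rise can cross that threshold. The inhibitor response also supports real early transcription.

1. Weak, diffuse signal may be lost in background and tissue depth. Failure with doubled probe doesn't establish absence. Add probe pairs, use 647 and image at high magnification.
2. Limited access in dense, fixed tissue may compound this, since abundant targets tolerate losses. For whole mounts, fix for one to two hours at room temperature and titrate proteinase K.
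3. The assays may detect different transcripts. Sequence the amplicon and check that the probes cover the same isoform.

Freeze unfixed heads in OCT, cut serial 12 to 14 µm cryosections, fix on the slide in cold 4% PFA for 15 minutes and pass through graded ethanol. Fixed heads may section and stain well too, but freezing fresh tackles both depth and fixation, and either could be limiting in chick. Run HCR with HH24, HH26 and HH28 on one slide and a no-probe control. Count puncta per cell at 63x in three embryos per stage. Early puncta confirm a whole-mount limitation, while a blank result calls for the isoform check and RNAscope. Sections will also reveal whether your dissections include a positive neighboring tissue.

For now, report "detected by qPCR from HH24, the earliest stage tested, and by whole-mount HCR from HH28." To date the actual onset, extend qPCR and fresh-frozen sections back through HH22, HH20 and HH18 until you reach a negative stage.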